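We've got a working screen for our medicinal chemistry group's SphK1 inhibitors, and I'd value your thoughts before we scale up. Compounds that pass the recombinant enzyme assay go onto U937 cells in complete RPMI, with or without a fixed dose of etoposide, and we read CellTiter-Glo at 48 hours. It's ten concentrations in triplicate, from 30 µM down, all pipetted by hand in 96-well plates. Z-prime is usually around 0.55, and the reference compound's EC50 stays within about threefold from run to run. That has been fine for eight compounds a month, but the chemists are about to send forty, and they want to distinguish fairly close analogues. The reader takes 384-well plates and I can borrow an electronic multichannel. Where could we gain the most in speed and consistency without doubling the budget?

The biggest gain is moving to 384-well plates and dosing from a compound master plate. Forty compounds in your current design need 2,400 wells, or about eight plates using the inner 308 wells. At a quarter of the volume, five times the compounds costs only slightly more CellTiter-Glo. Start with about 2,000 U937 cells in 25 µL in white plates, confirm that vehicle wells are still growing and in the linear range at 48 hours, and fill the outer wells with PBS.

Make the threefold series once in DMSO in polypropylene plates and freeze single-use copies. Dilute through warm medium and dose both arms from the same intermediate, with DMSO constant at 0.3% or less. Premix etoposide into half the cell suspension just before dispensing with the electronic multichannel, and keep the reservoir mixed because U937s settle. Let plates reach room temperature for 30 minutes before adding reagent.

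For close analogues, the threefold drift is your real limit. I'd run duplicates on three separate days, with each analogue series together and the reference on every plate, and report potency relative to that reference. Use one serum lot, a narrow passage window and cells split the day before. Fix etoposide at about its EC20 to EC30, using single-use aliquots, and normalise the combination arm to etoposide alone. Retest close pairs with twofold dilutions.

Before switching, run your last eight compounds twice in the new format. Look for Z-prime of at least 0.5 and repeat EC50s within about twofold. If hand pipetting can't manage that, keep the master plates and use 96-well half-area plates, or borrow time on a bulk dispenser.

Serum also supplies S1P, the enzyme's product, which may mask SphK1 inhibition. That's unproven for your assay, so in the pilot, titrate PF-543 in ordinary and delipidated FBS, checking growth and resetting the etoposide dose in each, since delipidation can sensitise cells. If around 100 nM enhances killing only in delipidated serum, screen in that, bearing in mind that potency may not carry over in vivo. Delipidation also changes other lipids and free drug, so add back albumin-bound S1P to test the cause.

Finally, viability may not rank SphK1 inhibition. PF-543 can strongly lower cellular S1P with little killing, so toxicity at 10 to 30 µM may well be off target. Check your best few by measuring cellular S1P by LC-MS before the chemists optimise around those EC50s.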